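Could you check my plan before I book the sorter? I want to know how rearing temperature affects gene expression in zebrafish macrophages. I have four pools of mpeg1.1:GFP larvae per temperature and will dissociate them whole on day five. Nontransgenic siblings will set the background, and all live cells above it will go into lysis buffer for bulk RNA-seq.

Add an independent test of identity first. By day five, *mpeg1.1* is also expressed by dendritic-like cells, NK-like cells, metaphocytes and neutrophils. Your background gate keeps them, so a temperature effect on their numbers would resemble macrophage regulation.

Cross in a red *mfap4* reporter and collect cells carrying both colors. That fix needs validation, so confirm by pilot qPCR that *flt3*, *eomesa*, *cldnh* and *lyz*, their respective markers, decline relative to total green cells. If they persist, sequence single cells and sum the macrophage counts within each pool.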